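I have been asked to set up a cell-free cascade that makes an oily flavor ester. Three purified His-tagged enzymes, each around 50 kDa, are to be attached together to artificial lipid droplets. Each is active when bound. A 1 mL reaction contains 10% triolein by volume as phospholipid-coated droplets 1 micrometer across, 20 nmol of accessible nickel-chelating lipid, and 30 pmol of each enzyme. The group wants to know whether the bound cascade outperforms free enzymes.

Before loading three enzymes onto one surface, I should ask whether they will fit. In cells, proteins anchored to droplets appear to compete for space, and several together can produce less than the best one alone. If space were scarce here, I would begin with single attachments, taking the enzyme with the oiliest substrate first.

The recipe answers that question. Droplet area is six times the oil volume divided by the diameter, so 0.1 mL of oil provides 0.6 square meters. My 90 pmol of protein is about 54 trillion molecules. Allowing a generous 50 square nanometers apiece, they cover about 0.003 square meters, or half a percent of the surface. The nickel lipid also outnumbers the enzymes more than 200 to one. They have no shortage of room or binding sites, so I will load them together as requested.

1. I will mix the three enzymes before adding the emulsion, so that they distribute evenly. The buffer will be free of EDTA, which would strip the nickel.

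2. I will float the droplets from a spare reaction and blot both fractions to confirm attachment.

3. For the free-enzyme control, I will use the same protein amounts with a matched emulsion lacking nickel lipid. Both reactions then have the same oil phase to absorb product. I will also include a blank without enzymes.

4. I will start independently prepared triplicates with substrate, keep temperature and mixing identical, and sample at several times.

5. I will extract whole samples, including the oil, with an internal standard and measure the ester by gas chromatography.

6. I will report initial rates and final yields with their variation.

Labs have had mixed results from grouping enzymes on droplets, so I won't promise an improvement. The bound and free reactions will show whether it helps this cascade.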